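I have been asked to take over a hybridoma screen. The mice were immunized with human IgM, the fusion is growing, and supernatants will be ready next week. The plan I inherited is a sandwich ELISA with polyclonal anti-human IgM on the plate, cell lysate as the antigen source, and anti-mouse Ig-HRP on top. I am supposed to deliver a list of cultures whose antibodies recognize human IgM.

I start by asking what else could hold a mouse antibody in the well. The coat is directed against human μ chains, which share epitopes with mouse μ chains. Adsorption on mouse Ig is little comfort, because the adsorbent is mostly IgG. If the coat catches mouse IgM, my list could include every IgM-secreting culture. Medium blanks and IgG controls would look perfect, and adsorbing the conjugate would not help.

My priority is therefore a second readout that cannot see IgM. I will order protein G-HRP together with F(ab')2 capture antibody, because an intact goat IgG coat would bind protein G everywhere. Fcγ-specific anti-mouse conjugate is my fallback, subject to the same checks.

First, I will keep the reagents cross-adsorbed and try the complete sandwich with irrelevant mouse IgM and IgG at roughly supernatant levels, with and without lysate, including uncoated wells. If IgM gives a signal that depends on the coat but not on lysate, I have cross-capture. The evidence for this is scant and qualitative, so I will repeat the check for each lot.

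Second, I will make sure the protein G version leaves irrelevant IgM at background and still detects a known mouse IgG against human IgM.

Third, I will screen every supernatant both ways. Anti-mouse Ig stays because it is more sensitive across subclasses.

Fourth, I will isotype the hits and retest them with the lysate left out. Double positives that need lysate become my IgG candidates. Where only anti-mouse Ig responds, the isotype will tell me whether I have IgM or a poorly detected IgG.

Fifth, if we want IgM antibodies, I will assay those cultures on directly coated antigen with no capture serum. The sandwich would retain them whether or not they were specific.

Finally, I will confirm candidates on purified antigen and on IgM-positive and IgM-negative cells, since an antibody to a co-captured protein would also need lysate.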